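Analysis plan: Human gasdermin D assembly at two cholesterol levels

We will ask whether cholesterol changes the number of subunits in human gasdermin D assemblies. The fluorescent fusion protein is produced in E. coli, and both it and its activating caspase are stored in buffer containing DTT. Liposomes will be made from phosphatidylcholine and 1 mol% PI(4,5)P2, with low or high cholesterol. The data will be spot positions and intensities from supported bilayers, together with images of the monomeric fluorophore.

Each spot arises when protein binds a liposome and remains attached through bilayer formation and washing. Failed assembly can therefore produce missing spots instead of monomers, and a comparison of brightness alone would overlook it. For mouse gasdermin D at 2 nM, 1 mM DTT, TCEP or 2-mercaptoethanol can markedly reduce retention. That evidence is mixed across laboratories and may not extend to human protein, so we will test it before settling on a buffer.

1. We will start with neutral HEPES-buffered saline without reductant or added oxidant. Carryover will be calculated as stock DTT concentration divided by dilution factor, summed over protein and caspase. Because no lower dose is known to be safe, both stocks will be buffer-exchanged.

2. We will assess S-acylation, which bacterial expression does not exclude. Free thiols will be blocked with N-ethylmaleimide, thioesters cleaved with hydroxylamine, and exposed thiols captured for immunoblotting. Controls will omit hydroxylamine or use C191A, the human counterpart of mouse C192A. Identifying the fatty acid would require mass spectrometry.

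3. Cleaved protein will be held at 2 nM with each liposome preparation for one hour before bilayers are formed. Both will retain the anionic lipid needed for binding. Any dilution to separate spots will follow incubation, so that assembly occurs at the same concentration throughout.

4. Our first outcome will be density, calculated as spot count divided by imaged area and multiplied by any dilution factor after incubation. Each membrane will have an uncleaved control and a 1 mM DTT control. If DTT lowers density, it will stay excluded, and any unavoidable amount will be titrated.

5. Only then will intensities be fitted with Gaussians centered on integer multiples of the monomer value, with correction for nonfluorescent tags.

6. Cholesterol's effects on density and size will be reported separately. Claims about function will require a leakage assay, since protein can bind normally and still permeabilize poorly.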